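How much does a label promise? Two suppliers' versions of the culture additive CHIR99021 can claim the same purity, yet one leaves many more rat stem cells with abnormal chromosome counts, possibly because of impurities. The cells grow well, so the bottle escapes suspicion.

A commercial pesticide can likewise hold much less active ingredient than it declares. Every test dose then falls short, however accurately it is weighed, and the chemical looks safer than it is. Each time, a peculiarity of one purchase passes for a biological finding.

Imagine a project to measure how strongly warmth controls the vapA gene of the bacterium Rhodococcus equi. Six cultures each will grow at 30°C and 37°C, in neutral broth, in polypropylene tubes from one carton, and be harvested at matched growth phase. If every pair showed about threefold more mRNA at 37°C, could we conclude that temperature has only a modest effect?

All the replicates would share one manufactured item, and repetition cannot expose an influence that comes with every repeat. The carton is the counterpart of the bottle or pack, and tight error bars offer the same false comfort as accurate weighing. If the tubes stimulate the cool cultures, a powerful switch will look feeble.

That does happen with this gene. Some plastic tubes raise its mRNA about seventyfold at 30°C, enough to reduce a contrast of over two hundredfold to about three. Lots of one product vary, and because the mechanism is unknown, no chemical assay can certify them as it can a pesticide.

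Before concluding anything, grow three independent cultures at each temperature in glass, from glass-grown starters, and look for a difference on the order of a hundredfold. Include several tubes from the carton at 30°C, filled and shaken alike, and use that lot again only if it agrees with glass.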